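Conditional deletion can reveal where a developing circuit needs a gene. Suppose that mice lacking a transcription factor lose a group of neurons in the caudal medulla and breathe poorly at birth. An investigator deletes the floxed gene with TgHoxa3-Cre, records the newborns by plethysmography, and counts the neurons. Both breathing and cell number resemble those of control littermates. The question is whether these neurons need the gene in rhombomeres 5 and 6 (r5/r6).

The usual reading is that a normal mutant rules out a requirement in r5/r6. It fails because TgHoxa3-Cre leaves the gene intact in caudal r6. An entire population born there can escape deletion and keep working, however complete the deletion is in r5.

Repeat the deletion with MafB-Cre, which covers r5 and the whole of r6. Attend the births, since the wider deletion may be lethal, and repeat the recordings and counts. Also cross both drivers and Egr2-Cre separately to one reporter. In matched E11.5 embryos, take the back of the Egr2-Cre r5 stripe as the r5/r6 border and measure each driver's reach beyond it.

Neuron loss with all three drivers places the requirement in r5. Loss with MafB-Cre and TgHoxa3-Cre, but not Egr2-Cre, places it in rostral r6. Loss with MafB-Cre alone suggests caudal r6, although this inference is indirect and late Cre expression in the neurons must be checked. Normal neurons argue against an r5/r6 requirement only when the driver's full coverage has been verified.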